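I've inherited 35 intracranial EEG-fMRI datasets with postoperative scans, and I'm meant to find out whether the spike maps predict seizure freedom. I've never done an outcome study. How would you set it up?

I'd run it as a blinded diagnostic accuracy study with one primary question: are patients more often seizure-free when the spike-related BOLD maximum was resected than when no significant cluster was? Write down the rules before seeing outcomes, using the STARD checklist as a guide.

Process everyone identically, modelling each spike type separately and choosing the dominant type in advance. Threshold positive responses at z > 3.1 with cluster correction at p < 0.01. Keep maps whose two strongest cluster peaks satisfy 0.0813·z1 + 0.6135·(z1 − z2) > 1. Register the postoperative T1 to the preoperative T1, draw the cavity, and check alignment by eye, since tissue collapses into it. Call a map concordant if its peak lies inside, with 10 and 20 mm margins as sensitivity analyses. The fraction of the cluster resected is a useful secondary measure for diffuse maps.

If the peak was spared but other activation was resected, call it indeterminate, because electrode artefact may fragment or weaken the important cluster and these patients can do well. This may not hold everywhere, so check their outcomes separately, pooling only as a sensitivity analysis.

Have a clinician who hasn't seen the maps score outcome at one year, as ILAE 1 or 2 versus the rest. Report the two-by-two counts, Fisher's exact test, sensitivity, specificity and predictive values with confidence intervals, listing empty and excluded maps separately. With 35 patients, expect intervals of at least 20 percentage points either way, so tabulate by lobe and lesion status instead of fitting a multivariable model.

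Before processing anything, count how many have usable spikes and a year of follow-up, because that is your real sample, and perhaps a third will reach the primary comparison. Also flag anyone whose resection lies in electrode signal dropout, which can masquerade as discordance.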